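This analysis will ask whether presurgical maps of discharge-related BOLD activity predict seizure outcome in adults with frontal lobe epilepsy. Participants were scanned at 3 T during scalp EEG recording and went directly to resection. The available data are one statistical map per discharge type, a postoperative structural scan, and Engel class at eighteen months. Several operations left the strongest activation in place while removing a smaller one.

We will use the conventional two-group comparison, based on the dominant activation. Positive responses will be thresholded at z > 3.1 and cluster P < 0.01. Maps will qualify when their two leading cluster peaks satisfy 0.0813·z1 + 0.6135·(z1 − z2) > 1.

A map will count as concordant if its maximum lies in the coregistered cavity, or within 2 cm with its cluster overlapping. All others will count as discordant, including those with only a lesser cluster removed. Fisher's exact test will relate these groups to Engel I–II versus III–IV, and we will note patients who contribute several maps.

Such pooling can mislead when electrodes are inside the head during scanning. Signal loss around the contacts may make the true focus look secondary, so partial matches must then be left indeterminate. Our participants had scalp recordings, which removes that reason for setting maps aside.

Because centres have reported mixed results, the analyst will check how often discordance actually preceded poor outcome, and give a confidence interval.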